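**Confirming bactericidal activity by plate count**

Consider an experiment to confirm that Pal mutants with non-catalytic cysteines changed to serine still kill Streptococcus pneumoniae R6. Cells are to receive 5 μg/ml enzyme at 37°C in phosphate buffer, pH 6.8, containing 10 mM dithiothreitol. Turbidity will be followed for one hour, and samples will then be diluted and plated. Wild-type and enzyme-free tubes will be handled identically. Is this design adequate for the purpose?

The answer turns on the reaction buffer. When it lacks reductant, these mutants lag for an hour or more before lysing pneumococci rapidly, so a one-hour sample misses their later killing and a three-hour run is appropriate.

This reaction contains 10 mM dithiothreitol. Under these conditions the mutants lyse promptly and kill about as well as wild type within the hour, so a longer incubation is unnecessary.

Express survival as the viable count with enzyme divided by the count from the time-matched enzyme-free tube. State the dithiothreitol concentration with the result, and plate at one hour.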